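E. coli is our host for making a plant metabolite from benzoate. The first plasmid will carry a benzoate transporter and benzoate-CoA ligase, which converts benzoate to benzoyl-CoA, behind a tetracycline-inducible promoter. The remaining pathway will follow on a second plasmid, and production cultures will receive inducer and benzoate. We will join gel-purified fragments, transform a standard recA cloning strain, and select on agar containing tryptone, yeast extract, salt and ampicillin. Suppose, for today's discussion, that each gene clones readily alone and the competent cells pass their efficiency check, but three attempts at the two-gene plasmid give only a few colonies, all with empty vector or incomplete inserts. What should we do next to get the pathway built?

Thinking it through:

Each gene clones alone and the cells are competent, so why does only the combination fail? A multi-fragment assembly is less efficient, and a faulty junction could leave just empty vector and partial products. That remains possible, but two genes make a routine assembly, and three failures would look exactly the same if correct plasmids formed and killed their hosts. Recombination seems less likely, since the strain is recA and both inserts are individually stable.

Could the proteins simply be too burdensome? Tetracycline-inducible promoters leak somewhat, and excess membrane protein can harm cells. But the transporter is tolerated alone, and adding a little soluble enzyme should cost little. Their combined activity worries me more. The transporter brings in benzoate, and the ligase converts it to benzoyl-CoA, which E. coli has no dedicated pathway to consume. Without the second plasmid, that product would accumulate and tie up the small, essential pool of coenzyme A.

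But where would benzoate come from before anyone adds it? The plates contain yeast extract and tryptone, undefined ingredients that can carry traces of benzoate and related aromatic acids. Would traces suffice? A cell of about one femtoliter with roughly millimolar coenzyme A holds around a millionth of a picomole. Even at one micromolar benzoate, a single picoliter of medium contains that much substrate. Active uptake could therefore let a little ligase drain the pool, whereas ligase alone would receive only what diffuses in. Colonies that lack either function would survive, matching what was recovered. Repeating the assembly on the same agar risks selecting those broken constructs again.

I would repeat the transformation using defined glucose minimal medium, free of benzoate and inducer, for recovery, ampicillin selection and propagation, including the strain's required supplements. Toxicity from the medium is my leading explanation, though unproven, so plate part of the same transformation on the old agar for comparison. Keep verified clones on defined medium until the second plasmid supplies the enzymes that consume benzoyl-CoA.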